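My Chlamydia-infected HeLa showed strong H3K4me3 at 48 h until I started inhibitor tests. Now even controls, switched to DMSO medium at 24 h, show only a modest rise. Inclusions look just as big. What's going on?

My best bet is the medium change, since your controls changed too. Refeeding at 24 h partly suppresses the late H3K4me3 rise, possibly by restoring the iron and α-ketoglutarate that histone demethylases need, so inclusions needn't shrink. Your DMSO comparison is still fair, but there's less signal to inhibit. DMSO is next likeliest, followed by drift in the antibody or cells.

Run these together, each with a matched mock, and harvest at 48 h:

1. Leave cultures untouched, and keep this control in every inhibitor test. If the rise is weak here too, try fresh antibody and earlier passage, mycoplasma-tested cells.
2. Change to plain medium at 24 h. If this blunts it, dose future inhibitors straight into the existing medium.
3. Spike DMSO into the existing medium. If this blunts it, reduce DMSO to 0.1% or less.

Normalise to total H3, and check whether the mock signal rose, since that also shrinks the fold change.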